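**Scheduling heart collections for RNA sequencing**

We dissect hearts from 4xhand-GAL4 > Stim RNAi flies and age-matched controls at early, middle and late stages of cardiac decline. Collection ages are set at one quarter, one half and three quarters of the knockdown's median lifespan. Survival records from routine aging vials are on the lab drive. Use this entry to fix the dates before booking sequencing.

1. **Do not schedule from the routine records.** This genotype has damaged wings, probably from knockdown in the wing hearts, and may die early by getting stuck. Its lifespan deficit can more than double, so your "late" hearts would be collected too young.
2. **Start fresh cohorts and remove both wings on eclosion day.** Cut near the hinge under brief CO₂. Include controls to match handling, and take flies regardless of wing appearance to avoid favoring weak knockdown.
3. **Age at least three independent cohorts of about 30 per genotype,** because medians vary. Separate the sexes, keep up to ten per vial at 25 °C, and score and transfer every three days.
4. **Keep winged groups too.** Evidence on the size of the distortion is slim, and the winged deficit minus the wingless deficit measures yours.
5. **Cross-check with tinC-GAL4.** It spares wings, so a comparable deficit supports a cardiac cause.
6. **Multiply the wingless knockdown's Kaplan–Meier median by 0.25, 0.5 and 0.75.** Clip all flies destined for sequencing at eclosion as well, so that these ages apply to them.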